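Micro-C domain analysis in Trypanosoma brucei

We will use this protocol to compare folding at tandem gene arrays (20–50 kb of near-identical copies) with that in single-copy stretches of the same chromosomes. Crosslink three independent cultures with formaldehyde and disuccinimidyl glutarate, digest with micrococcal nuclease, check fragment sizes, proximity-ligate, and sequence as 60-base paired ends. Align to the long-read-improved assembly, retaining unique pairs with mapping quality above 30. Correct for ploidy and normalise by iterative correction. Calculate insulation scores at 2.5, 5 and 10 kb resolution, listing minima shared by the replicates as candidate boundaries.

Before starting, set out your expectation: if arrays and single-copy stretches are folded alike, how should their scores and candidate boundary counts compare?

If folding is alike, both kinds of region should yield similar ligation products, so I ask what else differs. The main thing is whether I can place the reads. A 60-base read from a near-identical repeat usually fits several copies and fails the quality filter. If, roughly, one read in ten is unique, I keep a tenth of array-to-flank contacts and a hundredth of those within the array. A 20–50 kb array spans two to five bins even at 10 kb, so this removes much of the local signal used to score insulation.

Would iterative correction cancel that? It can repair moderate losses that act as one visibility factor per bin. It cannot restore empty bins, and scaling nearly empty ones magnifies a few stray contacts. Masking them leaves scores undefined or based on a small, unrepresentative part of the window. Ploidy correction does not address this, and all three cultures share the same repeats, so false minima can replicate well.

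I therefore expect the two classes to look different despite identical folding. Where arrays are scored, they will probably show lower, more erratic scores and excess candidate boundaries within them or at their edges. With strict masking, they will instead show gaps and too few callable boundaries. Before comparing, I would calculate 60-base mappability, impose each array's pattern of read loss on single-copy stretches, and rerun the pipeline. Only insulation beyond that control would suggest different folding, and wholly unmappable arrays should be reported as unmeasured.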